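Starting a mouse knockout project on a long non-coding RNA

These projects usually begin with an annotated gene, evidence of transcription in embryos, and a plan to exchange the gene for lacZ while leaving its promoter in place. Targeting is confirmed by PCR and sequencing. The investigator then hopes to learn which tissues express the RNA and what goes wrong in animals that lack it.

Plan reporting and complete removal as separate goals, because one allele may not achieve both.

1. For reporting, or where a neighbor may share the promoter, replace from exon 2. Hotair reports faithfully that way, whereas its near-complete replacement from exon 1 gives the phenotype without the pattern. This is a precaution drawn from one gene, so keep validated exon 1 lines.

2. For a surer null, also build a fuller deletion and compare phenotypes, since leftover RNA may function. Supply lacZ with a start codon and Kozak consensus for translation.

3. Predict staining from the exact allele's breakpoints and history. Published pictures may show another allele, and correct targeting does not establish reporting.

4. Stain about five E12.5 heterozygotes for up to 24 hours, with wild-type littermates for background and a proven line for reagents. Make "blank" a permitted score.

5. Check RNA in stage-matched wild types to interpret blanks. If it is present and the control stains, suspect the allele and map by in situ hybridization. If it is absent, try other ages or inducing conditions.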